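Skimming, I'd have taken RNase P for a solvent-proof enzyme, since it cuts a simplified RNA in abundant DMSO. But give it a more natural substrate in less salt and modest amounts inhibit it, possibly by loosening RNA folding. The tolerance belongs to the whole assay.

Then there is TCEP, a reducing agent added to keep proteins healthy. At millimolar levels it can shut down a succinate transporter, probably because it loosely resembles the substrate and hugely outnumbers it. In both cases, something regarded as mere medium is plentiful enough to govern the result.

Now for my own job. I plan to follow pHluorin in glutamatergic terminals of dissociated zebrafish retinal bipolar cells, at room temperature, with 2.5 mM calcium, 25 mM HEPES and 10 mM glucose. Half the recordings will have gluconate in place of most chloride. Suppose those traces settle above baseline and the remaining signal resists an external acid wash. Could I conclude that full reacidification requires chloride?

I'd be trusting an abundant additive after changing the conditions that made it tolerable, which is when a minor drag can become decisive. HEPES is my DMSO, and low chloride my new assay. As with TCEP, working machinery might look incapable, although I needn't suppose any binding to the protein. Low chloride probably limits how many protons get pumped, and trapped buffer absorbs them. Acid resistance would place the signal inside without explaining it.

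So I couldn't conclude that, even with identical HEPES in both baths. In hippocampal neurons the gluconate plateau goes away with less HEPES or with methanesulfonate, leaving only slower acidification. For fish terminals that is a suspicion to test. I'll cross chloride, gluconate and methanesulfonate with 5 and 25 mM HEPES, fitting plateaus and measuring rates by rapid acid quench. If the plateau survives everywhere, I'll examine retrieval, free calcium and a true requirement. If just the slowing survives, I'll write that chloride accelerates acidification and that the endpoint depends on buffering.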